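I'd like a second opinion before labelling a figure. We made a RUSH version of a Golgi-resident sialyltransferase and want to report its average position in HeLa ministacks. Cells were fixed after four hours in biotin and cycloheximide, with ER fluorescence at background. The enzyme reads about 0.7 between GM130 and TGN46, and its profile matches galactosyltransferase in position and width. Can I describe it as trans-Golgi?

Yes, you can. An intermediate value misleads when protein still arriving from the ER forms a cis pool that averages with a TGN pool, typically 25–40 minutes after release. That calls for longer chasing, immuno-EM and a furin assay before claiming bypass.

After four hours, your ER has nothing left to supply. Plot the per-stack positions beside galactosyltransferase and report trans-Golgi localisation as usual. Labs differ on how that early effect shows up, so glance through your individual profiles while plotting, but you need no extra experiment.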